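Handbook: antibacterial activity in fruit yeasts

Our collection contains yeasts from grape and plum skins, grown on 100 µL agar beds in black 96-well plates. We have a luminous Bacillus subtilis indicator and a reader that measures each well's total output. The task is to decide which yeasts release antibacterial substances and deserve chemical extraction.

A quick agar overlay could label an active yeast inactive, because poorly diffusing compounds spare a glowing ring of bacteria at the wall.

1. Add 100 µL of indicator in nutrient broth at 5 × 10^5 CFU/mL. Liquid helps inhibitors reach all the cells, making this the most important choice.
2. Include indicator-free blanks, indicator-only wells, and known active and inactive strains. The approach is unvalidated for yeasts, so check that these separate and image a plate for rings.
3. Incubate humidified at 30°C and read at 24 and 48 hours, allowing slower producers to show.
4. Accept only readings at or below the blank mean plus four blank standard deviations. Competition alone can cause partial dimming.
5. Measure the pH of dark wells, since acidity near pH 3 can extinguish light without an antibiotic.
6. Run triplicates and confirm hits by testing extracts from an indicator-free replica in broth. Darkness neither proves killing nor ranks potency, and weak producers will be missed.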